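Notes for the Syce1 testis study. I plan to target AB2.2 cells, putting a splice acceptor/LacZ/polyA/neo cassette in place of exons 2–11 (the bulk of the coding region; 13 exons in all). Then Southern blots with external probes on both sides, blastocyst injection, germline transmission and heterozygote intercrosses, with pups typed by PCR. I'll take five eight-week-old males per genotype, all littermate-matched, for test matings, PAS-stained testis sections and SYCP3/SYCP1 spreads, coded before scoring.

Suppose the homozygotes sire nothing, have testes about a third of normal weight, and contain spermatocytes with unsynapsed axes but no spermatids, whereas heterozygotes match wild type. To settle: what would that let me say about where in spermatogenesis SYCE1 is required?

The straightforward reading is a block in meiotic prophase I: spermatocytes form and build axes, but fail to synapse and never become spermatids.

Could splicing from neo into the remaining exons leave a truncated SYCE1? Only exons 12–13 lie downstream, so any product would lack most of the protein and be very unlikely to function. Residual activity would soften the phenotype, and normal heterozygotes argue against an interfering fragment.

The reading holds. I could say that SYCE1 is required for homologue synapsis at the zygotene-to-pachytene transition, and hence for completing male meiosis. It is dispensable for meiotic entry and axis formation, and one copy suffices.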